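A few misaligned bases, I read, can move a lake bacterium into the wrong genus. Resampling the data or changing the tree algorithm won't reveal it, because every analysis starts from the same reference alignment. The references themselves have to be realigned.

Blots have a similar trap. Several suppliers' antibodies can pick out one incorrect band, probably because they bind overlapping regions and share an off-target. Neither kind of consensus tests what its members have in common.

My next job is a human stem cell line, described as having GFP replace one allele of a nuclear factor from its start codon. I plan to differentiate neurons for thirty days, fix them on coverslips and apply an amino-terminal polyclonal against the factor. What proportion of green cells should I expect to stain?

My two readouts might also have a common source, which would make them agree regardless of the truth. The edited allele could be my faulty alignment, yielding GFP with a native fragment that binds the antibody. I would then get nearly 100% and overrate the reporter.

A replacement can really be a fusion, though I only suspect it here. I'll sequence the junction and look for cytoplasmic staining absent from parental neurons. I'll express any fusion in other cells and stain those. If they light up, I'll switch to an antibody against a region that the fusion lacks.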